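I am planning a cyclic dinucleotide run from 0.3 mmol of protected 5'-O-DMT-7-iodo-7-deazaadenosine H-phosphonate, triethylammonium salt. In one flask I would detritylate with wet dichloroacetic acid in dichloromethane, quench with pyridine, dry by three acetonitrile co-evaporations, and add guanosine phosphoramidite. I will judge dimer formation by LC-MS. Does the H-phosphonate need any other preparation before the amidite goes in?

No, your sequence is fine. Poor solubility and coupling arise when this building block enters the reaction as an already detritylated triethylammonium salt, for example after purification in triethylammonium bicarbonate. That material needs dichloroacetic acid and pyridine first. Yours starts with DMT on and stays in one flask, so your deprotection and quench supply exactly that treatment.

Dissolve the dried, unwashed residue in anhydrous acetonitrile and couple at about 0.1 M with 1.3 equivalents of amidite for 10 minutes, without added activator. Then oxidize as you normally would.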